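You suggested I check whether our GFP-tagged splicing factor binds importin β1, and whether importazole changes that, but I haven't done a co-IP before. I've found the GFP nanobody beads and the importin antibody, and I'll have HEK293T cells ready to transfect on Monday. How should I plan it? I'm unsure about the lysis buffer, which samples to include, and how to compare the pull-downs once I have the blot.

Plan four 10 cm dishes: your GFP fusion and GFP alone, each with DMSO or importazole. Transfect on Monday at about 70% confluence with 5 µg DNA, using less GFP plasmid topped up with empty vector because it expresses strongly. On Wednesday, treat with 40 µM importazole for two to four hours and harvest. A GFP-NLS dish makes a useful positive control.

Lyse each dish for 30 minutes on ice in 500 µl of 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40 and 2 mM magnesium chloride, with EDTA-free protease and phosphatase inhibitors. Include Benzonase at about 100 U/ml to release the splicing factor and reduce RNA bridging. Spin cold at full speed for ten minutes, match protein concentrations and save 5% as input.

Rotate the rest with 20 µl of washed bead slurry for an hour at 4°C. Wash four times quickly in buffer with 0.1% NP-40, then boil in 40 µl of 2× sample buffer. Keep importazole or DMSO in the lysis and wash buffers, since the drug is reversible.

Run the inputs beside half of each eluate, and probe for importin β1 (about 97 kDa) and GFP, on separate blots if the sizes overlap. Using unsaturated digital images, divide importin by GFP in each fusion pull-down, then compare drug with DMSO across three independent experiments. Importin inputs should match, and the GFP-only pull-downs should contain almost no importin. Importazole can lower levels of transiently expressed proteins, though this varies between proteins and labs, so check each construct's GFP inputs before reading a weaker importin band as weaker binding.

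Binding may hold steady or rise, because importazole is thought to disturb Ran-mediated cargo release. A better specificity test is adding GTP-loaded RanQ69L to the lysate, which should displace true cargo.

Save the unbound fractions and pellets so you can trace missing bait, and if it is in the pellet, extract with 300 mM salt and dilute before binding. If bait comes down without importin, try crosslinking cells with 1 mM DSP for 30 minutes. For an SR protein, also probe for transportin-3, the likelier receptor.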